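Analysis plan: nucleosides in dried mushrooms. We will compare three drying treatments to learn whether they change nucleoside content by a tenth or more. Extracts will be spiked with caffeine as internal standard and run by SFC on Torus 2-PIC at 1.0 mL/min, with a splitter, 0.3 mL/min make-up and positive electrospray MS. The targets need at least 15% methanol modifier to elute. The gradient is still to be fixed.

The gradient will begin at 10% modifier. With the customary 2% start, caffeine's MS area on this column has an RSD of roughly 15%, despite make-up flow and reproducible retention. An uneven spray in CO2-rich eluent is the likely cause. Every result is divided by that area, so the noise would exceed the smallest treatment effect of interest.

Before running extracts, we will inject one mixed standard six times from 2% and six times from 10%, collecting MS and inline UV signals. We will calculate area RSD (100 × standard deviation / mean) for caffeine and a later nucleoside in each detector. Scatter found only in caffeine's MS signal will point to the MS end.

Is the higher start certain to work? No. The evidence that it improves precision while preserving separation is anecdotal, and behaviour in mushroom extracts is unknown, so we will also check a pooled extract.

If UV areas also scatter, or 10% brings no improvement, we will examine diluent, injection volume, points per peak and integration. If the scatter falls and the earliest nucleosides remain resolved, all samples will run from 10%.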